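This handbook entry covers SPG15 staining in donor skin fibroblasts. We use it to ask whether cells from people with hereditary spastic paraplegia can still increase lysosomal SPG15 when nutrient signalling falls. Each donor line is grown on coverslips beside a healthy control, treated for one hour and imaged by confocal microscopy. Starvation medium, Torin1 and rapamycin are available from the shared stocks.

1. Use starvation to test for increased recruitment, and never substitute an inhibitor. In HeLa cells, the drugs take AP-5/SPG11/SPG15 below its fed level within an hour, so a healthy line could appear defective.
2. Record where each treatment should leave mTORC1, separately from its activity and the Rag state. Starvation frees it from lysosomes, while inhibitors retain it there. Retained kinase may shut out other Rag-dependent proteins, although this is unproven.
3. Run vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin on the healthy line first, because fibroblasts need not behave like HeLa cells.
4. Stain mTOR and LAMP1 alongside SPG15. Look for dispersed mTOR after starvation and punctate mTOR after the drugs, since substrate phosphorylation cannot separate these states.
5. Include an hour of 100 nM wortmannin. The complex needs PI3P, so this shows whether a drop from the dim baseline is detectable.
6. Divide mean puncta per cell by the vehicle mean within each replicate, using one threshold and including empty cells. Avoid overall brightness, because released protein can make cells look brighter.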